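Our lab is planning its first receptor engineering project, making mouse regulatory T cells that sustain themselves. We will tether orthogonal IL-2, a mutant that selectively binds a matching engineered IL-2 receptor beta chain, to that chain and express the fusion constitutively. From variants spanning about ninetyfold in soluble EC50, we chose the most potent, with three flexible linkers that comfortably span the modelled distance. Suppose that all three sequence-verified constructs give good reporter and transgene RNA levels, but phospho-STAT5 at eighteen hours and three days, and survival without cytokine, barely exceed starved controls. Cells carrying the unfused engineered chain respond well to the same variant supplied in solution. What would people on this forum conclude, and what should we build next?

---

At first sight the tether seems to stop the cytokine from working, which would suggest more linkers or a stronger ligand. Let's see whether that fits. Three flexible linkers span the distance and fail alike, so inadequate reach is unlikely. Sequence, RNA and reporter argue against failed delivery, though they say nothing about fusion protein at the surface. The soluble response shows that the variant, the engineered chain and the downstream pathway all work.

What else do the constructs share? They all hold your most potent ligand permanently beside its receptor. A tether can give an effective local concentration far above any of these EC50 values, so potency probably buys little extra occupancy. It could, however, make the assembled complex longer lived. Here I am relying on known IL-2 biology: engaged beta and common gamma chains are internalised and sent for degradation, and sustained signalling induces feedback inhibitors. A fusion that hardly lets go could be removed as fast as it arrives, or engage the gamma chain before reaching the surface. By eighteen hours, you might see only the depleted steady state.

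Could you merely have missed a useful early pulse? Poor survival says that any pulse was insufficient. Could the fusion misfold, or the attachment block a binding face? That remains possible, and these data cannot exclude it. Still, cytokines often tolerate flexible fusion, and choosing by soluble potency may have selected precisely the property that harms a permanent signal.

I lean towards excessive engagement and receptor loss, with moderate confidence. It makes a useful prediction, because weaker ligands should restore surface receptor and lasting signalling, whereas they should not rescue an obstructed geometry. Staining surface fusion alongside the original construct would help tell those outcomes apart.

What I would build next is the same fusion, with one existing linker, carrying weaker variants from across your ninetyfold range, including the very weakest. Pick the winner by day-three phospho-STAT5 and survival without cytokine, even if that reverses the soluble ranking.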